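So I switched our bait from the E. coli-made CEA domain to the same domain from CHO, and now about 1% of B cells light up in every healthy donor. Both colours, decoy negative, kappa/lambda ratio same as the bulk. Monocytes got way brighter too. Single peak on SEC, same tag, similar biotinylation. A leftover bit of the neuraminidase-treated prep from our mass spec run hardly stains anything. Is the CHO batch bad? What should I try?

The batch is probably fine. CHO adds sialylated glycans that E. coli doesn't, and your pattern suggests they're binding Siglecs or similar lectins, independently of the BCR.

Treat a fresh aliquot with neuraminidase alongside a mock digest, repurify, and stain the same donor. Confirm that the treated bait still binds streptavidin and a conformation-sensitive anti-CEA antibody, since the mass spec leftover could simply be damaged. If only the background disappears, use that as your bait. Remove the enzyme thoroughly, because desialylating the cells unmasks Siglecs.

If you need native glycans, block with an excess of an unrelated, sialylated CHO protein and include a labelled version as your decoy. Siglec-9 recognises the alpha2,3 linkages CHO makes, so you could also compare staining with and without 10 µg/mL anti-Siglec-9 added first, though your bait may use another receptor. Otherwise, HEK293S GnTI-negative cells give you bait without sialylated N-glycans, or the E. coli version will do for glycan-independent epitopes.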